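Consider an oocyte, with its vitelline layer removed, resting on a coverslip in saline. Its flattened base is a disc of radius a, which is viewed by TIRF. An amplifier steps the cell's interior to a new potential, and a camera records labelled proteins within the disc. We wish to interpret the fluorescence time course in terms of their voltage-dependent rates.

The disc's capacitance is Cπa², where C is capacitance per area. It charges through saline of resistivity ρ and height h, whose resistance scales as ρ/h. Their product, with a geometric factor, gives τ ≈ ρCa²/(6h), around 10 ms for a 200 µm radius and 5 nm gap. We must therefore raise h substantially while staying within TIRF's roughly 100 nm reach. Albumin's few nanometres fall short. Use a hydrated, conducting cushion of high-molecular-weight polyethylenimine, polycation though it is (about 8.6 mg/mL in saline, 30 minutes, then rinse). Its thickness is undetermined, so measure τ with di-8-ANEPPS.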